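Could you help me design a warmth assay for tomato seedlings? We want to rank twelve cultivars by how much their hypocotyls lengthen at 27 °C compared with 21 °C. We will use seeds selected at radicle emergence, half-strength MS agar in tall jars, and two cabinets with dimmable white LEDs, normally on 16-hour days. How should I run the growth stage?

Unequal germination is the usual concern with cultivars, but starting at radicle emergence takes care of that. I would think harder about the settings that both treatments share, because light governs the very growth you are using to read temperature. When two inputs act on one trait, holding one constant doesn't make it neutral. Its level can decide how much effect the other has, and that relationship may change during development.

Arabidopsis shows how far this can go. Without long nights, seedlings warmed from germination more than double their length at 10 μmol m⁻² s⁻¹, yet barely respond at 100. Four cool days beforehand give a very strong response at 100, and short days can also make bright light workable. Even losing the photoreceptor CRY1 can raise or lower the percent response according to the regime, for unknown reasons. I can only suspect something similar in tomato, but a poor combination could make responsive cultivars all look insensitive.

So choose intensity, schedule and day length together, in a pilot on two cultivars. Try about 10, 40 and 100, each with immediate warming for four days and with four days at 21 °C before moving half to 27 °C for four more. Compare 8-hour with 16-hour days, and include a tomato cry1 mutant and its parent if available. Measure at least 30 seedlings per group in three biological replicates, recording lengths as well as percent increases. Then rank all twelve under one combination that gives a large, repeatable response.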